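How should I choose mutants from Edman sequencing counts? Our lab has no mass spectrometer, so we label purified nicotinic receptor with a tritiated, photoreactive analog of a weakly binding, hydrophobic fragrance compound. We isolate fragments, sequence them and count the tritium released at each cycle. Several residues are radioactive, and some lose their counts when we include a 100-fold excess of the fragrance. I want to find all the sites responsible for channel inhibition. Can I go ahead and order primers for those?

Those are good leads, but they may be an incomplete set. Whatever the detector, displacement depends on affinity as well as excess. The share of counts left is (1 + P/Kp)/(1 + P/Kp + L/KL). Here P is free probe, L is free fragrance, and Kp and KL are the respective dissociation constants. As an illustration, P = 3, Kp = 1, L = 300 and KL = 300, all in μM, leave 80% at a perfectly real site. The two compounds might also occupy a pocket together.

Start by writing down every confidently assigned residue. Anything your sequencing never reached is untested.

Next, convert counts to moles using the probe's specific activity and your counting efficiency. Divide by the moles of that residue sequenced, correcting for background and any sample splitting.

Repeat across the probe's active range, say 3, 10, 30 and 100 μM. You want incorporation that appears early and saturates. A steady linear climb suggests weak or nonspecific binding, however high it ends, because yield also reflects local chemistry.

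Redo the competition in replicate with little probe, and retry stubborn residues at the lowest concentration giving reliable counts. Some real sites may still hold their label.

Now rank them. Protected residues labeled at low concentration lead. Reproducible unprotected ones labeled at low concentration follow, and earn mutants when structural, simulation or functional evidence points to a pocket. Nonsaturating residues and those seen only at high concentration trail. Downgrade any site whose domain can be removed without losing inhibition.

Before buying primers, dock both compounds in the conformation the fragrance stabilizes. Its pocket may be one or two helical turns from the radioactive residue. Mutate the lining, then measure normal gating and inhibition. If inhibition partly persists, try your second group.

Report unprotected residues as unresolved, since some will bind only the probe or be background. Support for overlooked sites is sparse, so see whether your ranking recovers any independently located one. If you needed just a few confident hits, filtering on protection would be reasonable.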